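It seems natural to cut brain organoid slices in advance and keep them floating until needed. Yet a few days adrift can stop them attaching to coated glass, where fresh slices stick and sprout. The cut surface may heal over, although this is untested.

A similar convenience spoils work on rat insulin-producing cells. Postpone glucocorticoid treatment until they have spent nearly a week without serum, and the cells, though alive, no longer divide in response. The cause is unknown. In each case, a timetabling decision alters the material itself.

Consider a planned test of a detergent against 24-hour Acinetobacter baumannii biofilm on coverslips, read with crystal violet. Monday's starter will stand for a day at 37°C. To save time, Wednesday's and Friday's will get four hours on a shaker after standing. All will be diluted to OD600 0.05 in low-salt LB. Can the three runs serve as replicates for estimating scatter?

The runs share an assay but not a lead-up to it. Because organisms retain states acquired while waiting, such runs may be measuring different things. The four shaken hours correspond to the floating period or the delayed dose, although agitation is the concern here, more than delay. The later runs may have thinner biofilm, inflating the scatter and hiding real removal.

Static A. baumannii starters produce much more biofilm on glass than shaken ones of equal OD, probably owing to accumulated quorum signals. A short spell of shaking could undo that benefit, though this is uncertain, so the runs should not be pooled as planned. Instead, inoculate an independent starter about 24 hours before each run. Keep all three unshaken at 37°C, in the same vessel type and volume, then mix and dilute straight into the assay.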